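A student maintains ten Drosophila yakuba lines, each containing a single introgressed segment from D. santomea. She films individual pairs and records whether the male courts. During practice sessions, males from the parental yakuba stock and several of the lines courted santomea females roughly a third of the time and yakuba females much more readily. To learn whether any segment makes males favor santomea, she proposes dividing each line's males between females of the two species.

**Question 1. Under what conditions would this design miss a segment that affects preference?**

It can fail when males reject donor females almost completely. If several cues each suffice for rejection, a segment that changes the response to one may leave courtship at zero. F1 hybrid females, bearing weaker donor cues, can then expose the shift when tested alongside females of the recipient species.

**Question 2. Does she need to change her choice of females?**

She does not. Her males already court santomea about a third of the time, so that target is disfavored but accepted often enough for a change to register. Breeding hybrid females would add work without solving any problem she has. She should proceed with the two pure species.

**Question 3. How should she identify a promising line?**

She should split its males evenly and calculate the fraction courting santomea minus the fraction courting yakuba. A positive difference that passes Fisher's exact test, with Holm correction across the ten lines, marks a candidate. Making the contrast inside each line, with the remaining lines as context, keeps a generally reluctant line from being mistaken for one with a new preference.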